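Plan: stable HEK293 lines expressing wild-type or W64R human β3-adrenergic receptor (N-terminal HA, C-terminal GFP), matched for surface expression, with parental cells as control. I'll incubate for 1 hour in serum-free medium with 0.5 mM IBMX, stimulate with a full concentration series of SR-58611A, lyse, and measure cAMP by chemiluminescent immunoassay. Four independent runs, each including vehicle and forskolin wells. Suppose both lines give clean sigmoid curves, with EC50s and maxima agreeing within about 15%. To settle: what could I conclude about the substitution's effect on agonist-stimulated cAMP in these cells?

I could conclude that W64R has no appreciable effect on the potency or maximal cAMP response of SR-58611A in these HEK293 cells at matched surface expression. Differences of about 15% are within the ordinary run-to-run variation of this kind of assay. For EC50, that is only about 0.06 log units.

Could the HA and GFP tags be hiding a difference? Both receptors carry the same tags, so any general effect on binding or coupling is shared. To change the conclusion, a tag would have to cancel the effect of residue 64 specifically, and I have no reason to expect that. The small HA tag sits outside the transmembrane binding pocket, and C-terminal GFP is usually well tolerated by β-adrenergic receptors. Clean concentration-response curves would also show that both constructs respond to agonist and couple to adenylyl cyclase. The comparison therefore stands with the tags in place.

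Matching surface expression prevents extra receptor from compensating for weaker signalling. Parental cells reveal any endogenous response to the agonist, forskolin checks that the lines have comparable capacity to make cAMP, and IBMX limits differences in its breakdown.

I'll fit each run separately and report log EC50 and maximum response, with confidence intervals for the differences across the four runs. The finding will read that wild-type and W64R receptors gave essentially the same SR-58611A-stimulated cAMP accumulation under these conditions.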